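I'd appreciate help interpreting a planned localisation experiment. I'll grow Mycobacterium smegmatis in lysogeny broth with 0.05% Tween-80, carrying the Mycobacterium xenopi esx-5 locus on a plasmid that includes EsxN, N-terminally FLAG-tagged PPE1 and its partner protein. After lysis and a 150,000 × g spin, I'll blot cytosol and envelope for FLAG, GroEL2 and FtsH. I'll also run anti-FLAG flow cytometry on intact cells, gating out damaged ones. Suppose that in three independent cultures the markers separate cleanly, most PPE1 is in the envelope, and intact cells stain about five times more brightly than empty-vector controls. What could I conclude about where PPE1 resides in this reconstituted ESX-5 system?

Let's start with the tag. A PPE protein's N-terminal domain pairs with its partner for export, so FLAG could interfere. If it seriously blocked export, though, we would expect PPE1 to stay inside or be degraded, leaving intact cells near background. Antibodies cannot cross an intact mycobacterial envelope, so fivefold staining argues that the tagged protein gets out. A subtler secretion defect remains possible, and comparing EsxN release with tagged and untagged PPE1 would matter for a functional claim.

Could we be pelleting aggregates, or staining leaky cells? Aggregates do sediment at 150,000 × g, but internal ones would not explain the flow signal. Gating out damaged cells makes leakage unlikely, and clean GroEL2 and FtsH separation argues against cytosolic carryover. We would need separate artefacts in two different assays to lose the basic result.

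We can conclude that tagged PPE1 is mainly envelope-associated in this system, with at least some exposing its N-terminal tag at the cell surface. That fits a location in or on the outer membrane. It does not tell us what fraction is exposed or whether PPE1 spans that membrane, and attributing its delivery specifically to ESX-5 would take a secretion-defective version of the locus.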